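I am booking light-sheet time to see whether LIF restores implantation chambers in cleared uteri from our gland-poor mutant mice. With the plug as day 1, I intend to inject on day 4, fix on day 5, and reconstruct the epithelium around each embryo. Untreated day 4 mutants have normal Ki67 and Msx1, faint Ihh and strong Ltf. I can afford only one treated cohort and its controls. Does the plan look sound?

Move both injection and fixation one day later. Faint Ihh with strong Ltf points to sluggish progesterone action, which normal Ki67 and Msx1 do not exclude. Such a uterus may ignore LIF on day 4 yet respond on day 5, so your images could show loose embryos in a line that can be rescued.

1. If you have spare sections, compare Ihh, Hdc, Fst and Ltf in day 5 mutants with day 4 controls. Recovery supports the new date. Without that check, day 5 remains the best single attempt, although its precedent is only one line.

2. Give 50 µg LIF intraperitoneally at 09:00 on day 5, and give other mutants vehicle.

3. Fix both groups on day 6, since the extra day may allow some attachment without LIF. Use day 5 wild-type uteri as the reference for newly formed chambers.

4. Reserve some sites for COX2 staining to verify attachment.

A well-shaped chamber does not guarantee normal decidualization, so limit your conclusion to attachment and chamber formation.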